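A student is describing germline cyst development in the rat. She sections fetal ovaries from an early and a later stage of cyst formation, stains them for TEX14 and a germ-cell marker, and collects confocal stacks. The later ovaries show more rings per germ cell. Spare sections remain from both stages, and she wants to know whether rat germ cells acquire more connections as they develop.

**1. Do her counts establish a gain in connections?**

They do not, because existing bridges may simply be acquiring TEX14. In mouse ovaries, it marks roughly half of bridges at E12.5 and most by E14.5, which can mimic a near doubling.

**2. What should she do with the spare sections?**

She should add RacGAP and image at z-steps of 0.5 µm or less. Without viewing TEX14, she counts RacGAP rings or bars linking two germ cells (B), checking in three dimensions to exclude midbodies and remnants. Only then does she count those with any TEX14, even patches (T). With N germ cells in the same volume, B/N measures abundance and T/B measures maturation. A rising T/B with steady B/N would indicate maturation alone.

**3. Could she correct her old counts with the mouse fractions?**

She could not, since those values rest on limited evidence and are not established in rats. She must measure T/B at both stages and verify her staining by checking that nearly all TEX14 bridges carry RacGAP.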